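Labelled galactose is fed to fibroblasts to trace their synthesis of sugar-bearing lipids. Lowering glucose ought to strengthen the signal by reducing competition, yet it reportedly weakens labelling. The cells probably need that glucose for energy and building materials.

Similarly, extra ammonium should yield more ammonia-oxidising archaea. Unless pyruvate rises with it, growth can level off early, probably because too little remains to remove peroxide. Both forecasts count the featured input and neglect what supports its use.

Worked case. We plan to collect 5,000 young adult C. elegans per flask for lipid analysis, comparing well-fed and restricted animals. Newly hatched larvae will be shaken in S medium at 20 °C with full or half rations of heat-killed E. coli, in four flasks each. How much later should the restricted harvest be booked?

This schedule assumes that less of a processed feed simply means slower production, but production can stop when any one essential runs short. Here the bacteria are the featured input, and a heat-sensitive nutrient probably stands where glucose and pyruvate did. The adult yield may collapse, and a bulk extract would present larval lipids as a response to diet.

No delay can yet be specified. Half rations of heat-killed bacteria can cause dauer arrest, which takes roughly 30- to 40-fold dilution with live food. The threshold is only loosely known, and the nutrient is unidentified, so it cannot be topped up as pyruvate can.

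Grow all flasks on a proven ration, wash the young adults, and give full or half rations for a fixed period before harvesting together. If larval restriction is essential, follow trial cultures on the same batch daily for a week, choose a ration at which nearly all mature, and book the harvest from their timing.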